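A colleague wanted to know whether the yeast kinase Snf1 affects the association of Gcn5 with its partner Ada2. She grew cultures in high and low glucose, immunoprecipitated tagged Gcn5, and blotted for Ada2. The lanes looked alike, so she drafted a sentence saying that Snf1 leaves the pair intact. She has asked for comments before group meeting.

Repeat the experiment with Snf1 as the bait, and measure how much Ada2 accompanies each unit of Gcn5. The present blot describes Gcn5 throughout the cell, of which Snf1 may occupy very little. Were that share 2%, stripping Ada2 from every occupied complex would still leave 98% of the signal.

Capture Snf1 through a tag or a total-protein antibody, so that both glucose conditions are sampled fairly. Start with milligrams of extract, check that Gcn5 stays attached through the washes, and include inputs and a mock precipitation. Then quantify all three proteins. Falling Ada2/Gcn5 alongside constant Gcn5/Snf1 points to a different composition in the bound pool. An equal decline in Ada2 and Gcn5 means only that Snf1 carries fewer complexes.

This strategy is borrowed from a small body of Akt work, and Snf1 may let go too quickly for it to succeed. A positive result would need a kinase inhibition control, and could still reflect a preference for Ada2-free Gcn5. Meanwhile, her sentence should say only that no bulk change was detected.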